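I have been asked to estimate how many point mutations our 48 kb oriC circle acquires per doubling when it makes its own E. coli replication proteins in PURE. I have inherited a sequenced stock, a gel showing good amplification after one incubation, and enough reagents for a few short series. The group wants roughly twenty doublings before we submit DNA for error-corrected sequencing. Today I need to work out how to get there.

My denominator is doublings of the intact circle. If short derivatives take over, total DNA will give me the wrong number, and my reads will mostly describe the wrong molecules.

My first instinct is an emulsion, because short circles replicate faster on everyone else's proteins. But that assumes they will be there. With a clean stock, they probably have to arise by breakage and religation during incubation, and crowding can suppress their appearance. For twenty doublings, bulk is worth trying first.

So the essential addition is 8% (w/v) dextran 200,000, on both sides of the membrane, every round. I'll begin at 50 pM in 10 µl against 150 µl, with a 6–8 kDa cutoff, and shake for nine hours at 37°C. I'll also carry a series without dextran through at least three rounds, as the first lanes may look identical.

Before starting, I need to check expression on the whole circle, since a small reporter could flatter it. I'll add purified proteins in pools, then singly, watching primase and single-stranded DNA-binding protein, and fix shortages with translation-enhancing N-terminal tags or better codons. I also need inward-facing ter sites flanking oriC, plus Tus, RecG, RecJ and exonucleases I, III and V. Those curb aberrant products but won't replace dextran.

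After each round, I'll finish intermediates by diluting a sample fivefold into replication buffer with supercoiling and repair enzymes and RNase A for 15 minutes at 37°C. I'll read the full-length supercoiled band against a dilution series on 0.5% agarose. Output over input gives my dilution factor for the unpurified transfer, and summing log2 of those factors gives my denominator.

If yields hold and no lower bands build up, I'll sequence. I must inspect oriC, because a spreading origin mutant would distort the estimate without changing size. Gels may also miss rare deletions. The mechanism is only a hypothesis, so I won't promise longer runs without testing them.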